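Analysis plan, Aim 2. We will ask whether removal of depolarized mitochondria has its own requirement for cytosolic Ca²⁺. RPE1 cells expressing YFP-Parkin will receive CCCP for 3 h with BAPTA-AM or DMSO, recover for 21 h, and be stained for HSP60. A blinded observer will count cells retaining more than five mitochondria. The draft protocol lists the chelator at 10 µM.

Set the BAPTA-AM dose by autophagic flux before scoring clearance. At 10 µM it can stall general autophagy, so retained mitochondria would not demonstrate a mitophagy-specific requirement.

We will test vehicle, 2.5, 5 and 10 µM, each with and without CCCP. Paired wells will receive bafilomycin A1 (200 nM, 2 h) or solvent. Flux equals loading-normalized LC3-II with bafilomycin minus LC3-II without it. Only doses with flux near vehicle will enter the primary analysis. Our candidate is 5 µM, which has limited support and must pass this check too.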